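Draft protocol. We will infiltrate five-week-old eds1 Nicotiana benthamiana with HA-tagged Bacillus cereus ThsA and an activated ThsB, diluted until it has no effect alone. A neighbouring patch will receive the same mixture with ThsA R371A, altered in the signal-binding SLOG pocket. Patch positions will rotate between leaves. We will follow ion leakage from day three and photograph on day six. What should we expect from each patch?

Comments. The second patch relies on a substitution removing just one of a domain's jobs. A piece of protein named for one task often performs another, and an edit can spoil both. Replacing the leading segment of trypsin's precursor is meant only to change which protease switches it on, yet it also lowers yield, possibly because the segment helps folding.

Here the known task is sensing, and the second appears to be holding the NADase off. The trypsin case could not tell you the direction, but in this host R371A is overactive and kills in about five days even without ThsB. Expect both patches to die, which could be misread as showing that wild-type killing needs no signal. Any pocket mutant may be a gain-of-function allele until tested in your leaves, so amend the draft:

1. Express R371A and wild type separately without ThsB, each at OD600 0.4, made up to 0.8 with empty vector.
2. Compare NAD+ at about 40 hours and similar protein levels. Deeper depletion by the mutant indicates autoactivity.
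3. Make catalytically dead ThsA N112A the negative control.
4. Test signal dependence using wild-type ThsA with catalytically dead ThsB.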